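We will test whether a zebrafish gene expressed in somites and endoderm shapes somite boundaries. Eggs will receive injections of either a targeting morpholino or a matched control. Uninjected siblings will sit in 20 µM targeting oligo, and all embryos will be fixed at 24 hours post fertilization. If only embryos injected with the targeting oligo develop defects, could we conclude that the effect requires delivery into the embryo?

Needle damage is the familiar objection, and the control injection covers it.

The bath group invites thought because a supposedly excluded reagent can act in cells that drink it in bulk. In larvae at day 6, soaking in 20 µM ordinary morpholino for 24 hours before and throughout a challenge partially knocks down genes in pinocytic mid-intestinal enterocytes. Such a group would be a treatment in its own right.

That route requires swallowed water to reach a working intestinal lining. At 24 hours the mouth has not opened and those enterocytes have not differentiated, so it is unavailable. The proposed reading is sound: defects confined to the targeting injection would indicate that the oligo has to be introduced to act. Run the three groups and score the somites as planned.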